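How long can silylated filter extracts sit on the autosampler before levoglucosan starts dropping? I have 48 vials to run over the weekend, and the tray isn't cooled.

Plan on about 24 hours at room temperature as a safe working limit. Dry, tightly sealed extracts with excess reagent often last two or three days, but that needs checking for your method. At 45 to 60 minutes per injection, your 48 vials will take 36 to 48 hours before standards, so I'd run them with a few precautions, mainly against moisture.

1. Dry the extracts completely before derivatising, since water and leftover methanol consume the reagent. A typical treatment is 50 µL of BSTFA with 1% TMCS plus 10 to 25 µL of pyridine at 70 °C for one to three hours, done as close to the start as possible.
2. Leave the excess reagent in the vials, use fresh PTFE-lined caps, and keep the tray away from sunlight and the oven exhaust.
3. Add labelled levoglucosan before derivatisation if you have it, as it corrects for moderate losses. An alkane internal standard won't.
4. Run a mid-level standard every eight to ten samples, all derivatised with the batch. Give each its own vial, because pierced septa admit moisture.
5. Split one extract between two vials and run them first and last. Put irreplaceable samples early, and keep some underivatised extract frozen.

On Monday, compare levoglucosan with a stable internal standard across the checks, since the labelled one would hide any loss. Agreement within about 10 to 15% is fine. If it has dropped, inject a freshly derivatised standard. A normal response points to ageing vials, so prepare the samples after the last good check again. A low response points to the liner or instrument.

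If you have no labelled standard and can come in once, load half and keep the rest sealed at −20 °C, warming them before loading. If you can't, and there's no spare extract, run 24 now and derivatise the others on Monday.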